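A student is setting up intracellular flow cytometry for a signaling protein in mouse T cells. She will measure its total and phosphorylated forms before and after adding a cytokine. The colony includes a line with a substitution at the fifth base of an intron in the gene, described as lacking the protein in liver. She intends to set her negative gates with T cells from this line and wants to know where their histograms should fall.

A report of missing protein arises when one cell type makes too little for one assay to detect. The amount depends partly on splicing, which can differ between cells carrying the same mutation.

**Question 1. Where should she expect the mutant histograms?**

She should expect total-protein staining above background, possibly dimmer than wild type, both with and without cytokine. The coding exons are intact, and the substitution lies beyond the two nearly invariant donor bases, so some correct splicing may continue. Absence in liver does not establish absence in T cells. Likewise, the mouse Atchoum splice allele, described as eliminating GCN2 in macrophages, still yields GCN2 in fibroblasts. Gating on a leaky mutant would make her score real positive cells as negative.

**Question 2. Could incorrectly spliced transcripts also give a signal?**

Yes. Skipping an exon in frame can produce a shortened protein that retains the epitope, so she should map her antibody's binding site against the likely products. A cytometer cannot distinguish their sizes. Even a blot may miss a small loss, since each codon contributes only about 0.11 kDa.

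**Question 3. How should she choose her control?**

She should stain wild-type, splice-mutant and validated deletion T cells in one session, each resting and stimulated. She needs both total and phospho-specific stains, because unphosphorylated protein escapes the latter. Separate tubes prevent the antibodies from obstructing each other.

Mutant staining above the deletion indicates residual protein, while staining shared by all three suggests background or cross-reactivity. Using median total-protein fluorescence, she can estimate:

Residual fraction = (mutant − deletion) / (wild type − deletion).

If protein remains, she should gate on the deletion. Staining alone will not tell her whether that protein works. Some splice alleles are true nulls, and hers can serve once it matches the deletion in T cells with her antibody.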